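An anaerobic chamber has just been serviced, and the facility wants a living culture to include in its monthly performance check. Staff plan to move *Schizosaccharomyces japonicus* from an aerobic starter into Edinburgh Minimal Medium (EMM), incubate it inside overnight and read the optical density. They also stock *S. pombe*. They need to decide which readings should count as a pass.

**Problem:** An overnight rise proves little, because lipids made in air let even the obligate aerobe *S. pombe* divide a few times. Poor growth is also ambiguous. *S. japonicus* grows anaerobically without sterol supplements, and can achieve near-aerobic rates in EMM at 37 °C, but success in EMM varies between laboratories and the cause is unknown.

**Action:** Validate the medium locally before using it to judge the equipment.

1. Preculture inside the chamber, at its working temperature, in oxygen-purged EMM and yeast extract with supplements (YES).
2. At the end of exponential phase, dilute each culture into the same medium and follow its growth.
3. Run aerobic flasks alongside, and take *S. pombe* through the same transfers.

**Interpretation:** A pass requires sustained anaerobic growth of *S. japonicus* but not *S. pombe*. If *S. pombe* keeps growing, look for oxygen contamination. If *S. japonicus* fails only in anaerobic EMM, base the monthly check on YES. Buffered, supplemented yeast nitrogen base is another tested option.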